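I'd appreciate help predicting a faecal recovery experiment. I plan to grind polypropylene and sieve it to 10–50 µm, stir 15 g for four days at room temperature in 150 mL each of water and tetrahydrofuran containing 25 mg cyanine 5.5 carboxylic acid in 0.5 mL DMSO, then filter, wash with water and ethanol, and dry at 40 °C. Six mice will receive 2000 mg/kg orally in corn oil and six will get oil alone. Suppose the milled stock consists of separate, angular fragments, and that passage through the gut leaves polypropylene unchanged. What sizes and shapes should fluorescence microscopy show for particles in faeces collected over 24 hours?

You should see angular fragments of about 10–50 µm, essentially matching your sieved stock.

Four days in tetrahydrofuran might sound harsh, but rounding or fusing the fragments would require the polypropylene to dissolve or soften substantially. It is semicrystalline and generally needs hot solvents such as xylene, at around 100 °C or above, to dissolve. Half-aqueous tetrahydrofuran at room temperature will at most swell its amorphous regions slightly, without reacting with the chains, and this reverses on drying. Your 40 °C drying step is also far below its melting point of roughly 160 °C. With no change in the gut, the recovered particles will keep their milled edges, while oil-only faeces should lack comparable bright fragments.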